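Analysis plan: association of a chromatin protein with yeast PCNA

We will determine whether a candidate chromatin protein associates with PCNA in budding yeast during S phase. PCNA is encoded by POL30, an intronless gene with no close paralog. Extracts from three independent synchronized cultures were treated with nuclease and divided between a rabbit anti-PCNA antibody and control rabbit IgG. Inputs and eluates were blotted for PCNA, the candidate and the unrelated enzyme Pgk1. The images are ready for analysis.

A pulldown contains the partners of every protein that the antibody captures in native extract. When a bait has a similar splice isoform or paralog, that relative can be captured too, even by an antibody that looks selective on Western blots. Its partners are then credited to the bait while the IgG control stays clean. Such baits call for blotting all lanes for the relative and repeating the precipitation in a bait knockout.

POL30 yields no alternative splice forms and has no close paralog, so these extracts contain no such relative. We will therefore use the standard comparison with IgG.

1. We will select unsaturated exposures and confirm that PCNA and the candidate are detectable in each input.
2. We will confirm that PCNA is enriched in the specific eluate. A replicate in which the bait was not recovered will be recorded as a technical failure and repeated.
3. We will inspect the eluates for Pgk1. Appreciable signal will be taken as evidence of lysate carryover, and that replicate will be repeated with more thorough washing.
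4. We will measure the candidate band in each lane and subtract local background. Each signal will be divided by the fraction of the starting extract that its lane represents, and recovery will be expressed as a percentage of input.
5. We will compare recovery by anti-PCNA with recovery by IgG within each culture, and show all three pairs.
6. We will conclude that the proteins associate if the candidate is clearly enriched over IgG in every valid replicate. Inconsistent enrichment will be reported as inconclusive.

A positive result will be described as co-precipitation with PCNA in S-phase extract. It will not be presented as direct binding, because another protein could bridge the two. A negative result will not exclude a weak association that is lost during washing.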